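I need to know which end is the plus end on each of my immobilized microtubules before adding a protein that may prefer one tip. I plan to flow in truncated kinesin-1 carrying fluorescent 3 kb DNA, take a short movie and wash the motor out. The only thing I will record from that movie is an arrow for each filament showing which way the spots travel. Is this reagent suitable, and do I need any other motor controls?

Yes, it is suitable, and you can use it as planned.

Trailing DNA matters when run duration is the measurement, especially when it serves as a zero-load reference for an effect of force. At least one truncated kinesin-1 runs something like half again as long with free 3 kb DNA, so that kind of work calls for timing bare and DNA-carrying motors side by side.

You are recording only direction. Kinesin-1 walks toward the plus end with or without DNA, and a longer run points the same way as a short one. A bare-motor comparison would not change any of your arrows.

Make a kymograph along each microtubule and look for several clear runs in the same direction. Ignore stationary spots and those that wander back and forth. Leave out bundles and overlapping filaments where you cannot assign the movement to one track. Keep the same field of view during the wash so that the assignments carry over.

Mark the end the spots move toward as plus, wash out the motor and add your protein.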